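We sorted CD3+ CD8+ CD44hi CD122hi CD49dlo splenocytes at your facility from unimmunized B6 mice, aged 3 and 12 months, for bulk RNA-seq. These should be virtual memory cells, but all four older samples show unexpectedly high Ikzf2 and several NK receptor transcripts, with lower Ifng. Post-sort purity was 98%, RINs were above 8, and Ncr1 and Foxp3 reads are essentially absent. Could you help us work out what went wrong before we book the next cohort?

Most likely nothing went wrong with the sort. Your gate also captures Ly49+ regulatory CD8 T cells, which are CD44hi CD122hi and largely CD49dlo, express Helios (Ikzf2) and inhibitory NK receptors but not Foxp3, and make little IFN-gamma. They tend to peak around 10 to 12 months and gain further NK receptor transcripts with age. A larger share of these could explain the whole pattern, though that rise may not hold in every colony, so confirm it with the stain below. Your 98% purity only confirms that the cells fell within your gate. The absent Ncr1 and Foxp3 argue against NK or conventional Treg contamination, and your RNA quality is fine.

The next possibility is an age-related change across virtual memory cells generally, which can gain NK receptors and lose TCR responsiveness. Bulk sequencing can't separate that from a change in composition. A smaller concern is gamma delta or CD8 alpha-alpha T cells, if you gated on CD8 alpha alone.

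Start with your existing reads. Higher Klra6 (Ly49F), alongside other inhibitory Klra genes, would favor the regulatory subset, while raised Trdc or reduced Cd8b1 would suggest unconventional T cells. Resting Ifng is a weak guide to what the cells can produce when stimulated.

Before booking, stain three or four mice per age with your current panel plus viability, TCR beta, CD8 beta, Ly49 and intracellular Helios, using a transcription factor buffer. Clone 14B11 covers Ly49C/I/F/H, and a fluorescence-minus-one control will help place the gate. More Ly49+ Helios+ cells with an unchanged Ly49-negative fraction indicates composition. Helios rising in that fraction too suggests a broader change, or regulatory cells that 14B11 misses, which you can check by adding Ly49A and Ly49G2.

For the next cohort, I'd sort Ly49-positive and Ly49-negative fractions from your gate at both ages, with naive cells as a reference. Helios staining requires fixation, so check it on a separate aliquot. Use at least four mice per age, mix ages within each sort day, and match cell inputs. Young Ly49+ cells will be limiting, so plan on a low-input library from a few thousand cells. Keep the current data, which remain a valid description of how this mixed gate changes with age.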